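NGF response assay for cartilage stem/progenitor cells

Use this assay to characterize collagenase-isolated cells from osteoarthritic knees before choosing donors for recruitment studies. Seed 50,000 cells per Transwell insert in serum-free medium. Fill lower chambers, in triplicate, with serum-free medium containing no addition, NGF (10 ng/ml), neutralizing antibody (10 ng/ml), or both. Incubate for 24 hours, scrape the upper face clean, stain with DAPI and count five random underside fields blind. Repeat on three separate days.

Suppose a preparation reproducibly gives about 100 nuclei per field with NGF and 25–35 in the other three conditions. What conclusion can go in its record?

Underside nuclei include any daughters of cells that have crossed, so NGF-driven division could inflate the count. Explaining a three- to fourfold rise would, however, require nearly two extra doublings within 24 hours. Primary cartilage progenitors generally need a day or more per doubling even with serum, so division in serum-free medium can contribute little. Antibody alone gives baseline counts, which argues against it suppressing growth or survival, and its reversal of the response ties the effect to NGF.

Record the preparation as NGF-responsive: “NGF at 10 ng/ml reproducibly increases Transwell migration about three- to fourfold, and neutralizing antibody abolishes the increase.” The donor is suitable for recruitment studies.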